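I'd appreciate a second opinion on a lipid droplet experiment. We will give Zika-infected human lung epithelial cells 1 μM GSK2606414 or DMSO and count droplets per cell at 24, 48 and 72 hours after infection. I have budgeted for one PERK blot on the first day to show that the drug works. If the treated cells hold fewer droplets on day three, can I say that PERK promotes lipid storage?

That claim needs more blots. In these infected cells, the drug blocks PERK phosphorylation throughout but also partially lowers IRE1α phosphorylation at 48 and 72 hours, which your first-day blot misses.

At every droplet count, lyse parallel drug and DMSO wells, both infected and mock. Read PERK by band shift, and blot phosphorylated and total IRE1α to compare their ratio between drug and vehicle. Credit PERK only at times when it is blocked and IRE1α is spared. Expect both to fall on day three, and then describe fewer droplets as an effect of a treatment that lowers phosphorylation of both sensors.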